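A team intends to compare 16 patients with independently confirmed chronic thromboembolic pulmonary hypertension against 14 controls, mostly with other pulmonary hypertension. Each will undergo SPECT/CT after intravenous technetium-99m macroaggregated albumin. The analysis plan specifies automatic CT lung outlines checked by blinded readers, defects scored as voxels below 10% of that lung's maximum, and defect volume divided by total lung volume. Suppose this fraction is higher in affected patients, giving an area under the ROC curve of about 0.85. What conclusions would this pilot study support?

Albumin perfusion imaging was developed to show embolic obstruction. It relies on particles lodging in proportion to pulmonary arterial flow, and on defects being large enough to resolve. Chronic thromboembolic disease generally meets both conditions, with segmental or lobar defects, whereas other pulmonary hypertension usually gives normal or finely mottled perfusion. Bronchial collaterals won't appreciably fill the defects, because the particles are trapped before reaching the systemic circulation.

You might worry that the separation depends on the somewhat arbitrary 10% threshold. It is strict and will miss some partly perfused territory, so other values would give different fractions. For the separation to vanish at nearby values, though, patients and controls would have to change rank substantially, which is unlikely when large, deep defects drive the difference. The threshold is also specified in advance and applied to both groups, so it hasn't been tuned to flatter the result. Repeating the analysis at neighbouring values would be a useful secondary check.

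Scaling to each lung's maximum also assumes that every lung contains some representative, well-perfused tissue. An almost completely occluded lung could be underscored, while a clump of tracer could exaggerate defects. Most affected lungs retain perfused segments, however, and both exceptions are readily visible. They might misclassify an individual, but are unlikely to create the group difference.

The pilot would support concluding that this defect fraction is higher in chronic thromboembolic pulmonary hypertension and discriminates promisingly against clinically relevant controls. An area of 0.85 means that a randomly chosen patient outscores a control about 85% of the time, with a rough 95% interval of 0.70 to 0.99. That justifies larger prospective validation, although it would not yet establish a clinical cutoff or superiority to expert reading.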